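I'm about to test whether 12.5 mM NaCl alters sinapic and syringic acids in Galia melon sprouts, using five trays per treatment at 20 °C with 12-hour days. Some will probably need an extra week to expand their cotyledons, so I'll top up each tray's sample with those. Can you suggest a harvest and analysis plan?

Give the later sprouts their own tubes. Despite looking identical, melon sprouts ready a week apart differ severalfold in phenolic acids, usually more than mild salt shifts them, and they can respond differently. Topping up could hide a response or mimic one.

Harvest fully expanded sprouts around days 6 and 14, then count, weigh and assay each pick. Although splitting hasn't been evaluated head to head with pooling, I would accept the doubled samples. Fit salt, cohort and their interaction, with tray as a random effect. Report cohort shares and dates, and compare early with early and late with late.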